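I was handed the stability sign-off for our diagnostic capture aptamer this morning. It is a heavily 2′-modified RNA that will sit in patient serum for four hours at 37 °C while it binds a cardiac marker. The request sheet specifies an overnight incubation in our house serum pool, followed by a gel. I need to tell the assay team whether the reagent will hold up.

Each patient brings different nuclease activity, so half-lives could span tenfold or more. An overnight pass would only tell me about our pool.

I'll use at least three individual sera, none heat-inactivated, and sample from five minutes through 24 hours. Pegaptanib's oligonucleotide, matched for PEG status, goes alongside as a clinically validated reference, letting me distinguish harsh serum from a fragile reagent. I'll compare half-lives within each serum, then check that ours still binds after four hours in the harshest. So few donors won't tell me how often patients have such serum.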